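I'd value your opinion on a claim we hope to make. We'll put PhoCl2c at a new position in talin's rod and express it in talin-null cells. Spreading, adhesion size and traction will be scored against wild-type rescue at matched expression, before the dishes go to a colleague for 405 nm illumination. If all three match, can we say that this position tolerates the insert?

With a light-cut linker in a force-bearing protein, I first ask whether the claim requires the halves to separate. If it does, a link that persists can pass for one the cell doesn't need. Talin carrying PhoCl or PhoCl2c gives no collapse even in very bright light, for no known reason, so tension is no guarantee of quick release. Your colleague may well meet that problem. Rapid disconnection is better done with AsLOV2-Zdk2, ideally V416L, which withstands talin's forces for minutes unlit and yields to gentle 458 nm pulses.

Your measurements, though, all precede illumination, and nothing the insert does afterward can change them. Run the comparison as designed. If the values match, report that the position tolerates this insertion for spreading, adhesion size and traction.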